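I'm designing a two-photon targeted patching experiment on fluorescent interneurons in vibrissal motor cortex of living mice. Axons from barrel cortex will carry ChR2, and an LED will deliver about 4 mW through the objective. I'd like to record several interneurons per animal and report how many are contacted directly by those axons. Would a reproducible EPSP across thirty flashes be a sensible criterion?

A relayed EPSP can be reproducible too, so you need a latency criterion anchored to spike blockade. In mouse motor cortex at 20 mW, early EPSPs withstand topical tetrodotoxin (TTX), whereas later, probably relayed ones disappear. Whether this holds at 4 mW is unproven, and you could lose direct responses as well.

If possible, fit a source giving 20 mW over 400 µm, with 2 ms pulses. At whichever power you adopt, start by calibrating on each animal's last cell. Time its baseline EPSP from light onset to 10% of peak, cover the craniotomy with 1 mM TTX, verify that spiking has stopped, and flash again. A remaining EPSP marks a connection.

TTX may suffice alone, but check by adding 100 µM 4-aminopyridine for several silenced cells. Any recovery means calibrating with both drugs. Drop the additive if early EPSPs survive without it and none recover.

Don't borrow the 5 ms cutoff from anterior lateral motor cortex, since latencies in your area are shorter. If your two groups overlap, stay with drugs. If they separate, put the cutoff between them and infer connections in untreated interneurons at that same power.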